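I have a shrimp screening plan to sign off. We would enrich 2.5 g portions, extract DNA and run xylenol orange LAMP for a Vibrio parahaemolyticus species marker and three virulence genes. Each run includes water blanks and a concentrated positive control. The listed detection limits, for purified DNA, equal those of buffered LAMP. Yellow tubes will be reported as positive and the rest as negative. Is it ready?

What I'd be observing is one step removed from what I want to know. If that extra step can fail separately, its failure looks exactly like absence. Young brain organoids have an enzyme that makes the hormone T3, yet their medium can show none, possibly because the cells keep or destroy it. Assaying broken tissue reveals the activity.

There the product has to get out. Here the reaction has to drag the pH below 6.7. Feeble amplification may never get there, so we would underreport virulence genes, and our concentrated control would give no warning.

It isn't ready. Amplification without a colour change can afflict a single primer set in shrimp extract, whatever its limit on clean DNA. I'll ask for each target to be tested in replicate portions of target-free shrimp, spiked with 1 to 10,000 CFU before enrichment, comparing colour with a gel and buffered LAMP. Meanwhile, colour-negative targets in species-positive samples go to buffered LAMP, or are reported as "not detected by colour, unconfirmed". Only targets that match the reference in shrimp will be released from that rule.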